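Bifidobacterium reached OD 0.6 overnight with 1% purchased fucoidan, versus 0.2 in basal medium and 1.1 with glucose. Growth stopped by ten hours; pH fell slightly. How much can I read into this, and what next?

You can say that something in the preparation supports growth, but not yet that it's fucoidan. My best bet is that the cells used other carbohydrates, such as free sugars, mannitol or laminarin, and then ran out. Bifidobacteria generally aren't known for degrading intact fucoidan, and at 1% you're adding 10 g/L, so a 10% impurity supplies 1 g/L of substrate. That could explain both the early plateau and the small pH drop. Limited use of side chains or short fragments is also possible.

First, subtract an uninoculated fucoidan blank incubated alongside, since extracts can be brown or turn cloudy. Reading washed, resuspended cells or plating for counts will confirm that the increase is real.

Unless this lot has been independently characterized, check it before purifying, because powder sold as fucoidan can be largely glucan or mannitol, whatever its stated molecular weight. Look for the infrared sulfate band at 1210–1260 cm⁻¹, and get sulfur content and a sugar analysis covering fucose, glucose and mannitol per gram of powder. An unhydrolyzed aliquot will reveal the free sugars. If fucose or sulfate is missing, replace the lot, as dialysis can't rescue it.

If both are substantial, dialyze some fucoidan thoroughly against water at 3.5 kDa, freeze-dry it, and compare it with the original at 1%. Keep and concentrate the first dialysate to test as well. Run three independent anaerobic cultures with washed inocula starting near OD 0.05, including basal medium and glucose at 0.05, 0.1, 0.2 and 1% to show how little sugar reproduces your result. Add glucose plus fucoidan to check for inhibition, and follow OD and pH for 48 hours. Filter-sterilize the stocks, as autoclaving can release sugars.

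If the growth follows the dialysate, small molecules are responsible. If it stays with the polymer, laminarin or another glucan could still be the source, so purify by anion exchange and retest. To claim fucoidan utilization, I'd want to see polymer loss by SEC or a fall in bound fucose, together with acetate and lactate above the basal control.

If purified material gives no growth and your interest is prebiotic activity, try fucoidan oligosaccharides or a fecal fermentation, where other species may release sugars that Bifidobacterium can use.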